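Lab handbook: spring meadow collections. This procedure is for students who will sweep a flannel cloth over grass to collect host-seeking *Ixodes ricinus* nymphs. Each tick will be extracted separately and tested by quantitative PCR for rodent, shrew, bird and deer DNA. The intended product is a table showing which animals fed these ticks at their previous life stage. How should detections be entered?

Assigning a host to the previous stage becomes a problem when a tick has fed at two stages. In *I. ricinus* reared on laboratory membrane feeders, some adults show DNA from their larval host, so a host found in an adult need not be the nymphal one. Results on this differ among labs, which is why people studying adults should check their assay on ticks with known meals. The ticks in this procedure, however, are host-seeking nymphs. They have fed only as larvae, so the usual assignment is correct.

1. Put each nymph in its own tube, labeled with the plot and date. Separate tubes keep every result tied to one tick and its collection site.

2. Clean the outside of each tick and extract its DNA with clean tools, including the routine extraction blanks. Host DNA is scarce in an unfed tick, so stray material from hands or benches can compete with it.

3. Run the host panel with its normal positive and no-template controls. These show that the reactions work and that the reagents are clean.

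4. Call hosts using the panel's standard acceptance criteria. Applying the same criteria throughout keeps plots and plates comparable.

5. Enter every accepted host as a larval host. No other feeding stage lies in a host-seeking nymph's past, so this holds however long DNA lasts through molting.

6. Enter ticks without a signal as "host not identified." Every nymph fed as a larva, so a negative result means that the meal was missed or its source was outside the panel.

7. For each host group, divide the number of positive nymphs by the number with any identified host. Give the total tested as well, so readers can see how much of the collection the figures represent.

8. Title the table "Larval hosts of host-seeking nymphs" and submit it with the stages assigned as entered.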